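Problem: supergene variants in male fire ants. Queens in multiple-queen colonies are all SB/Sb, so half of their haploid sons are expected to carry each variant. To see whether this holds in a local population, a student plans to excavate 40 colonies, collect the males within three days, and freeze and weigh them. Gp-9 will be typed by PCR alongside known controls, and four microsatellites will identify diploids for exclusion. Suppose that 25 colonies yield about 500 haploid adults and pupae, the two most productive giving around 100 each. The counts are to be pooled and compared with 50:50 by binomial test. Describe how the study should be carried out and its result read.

Pooling looks questionable at first, because nestmates are related and two colonies supply about 40% of the sample. What matters, though, is whether one male's genotype predicts another's under the null hypothesis. Every mother is SB/Sb, and each haploid son comes from a separate meiosis with a one-half chance of either variant. Brothers are therefore independent draws at this locus, however many a queen or colony contributes. Clustering would require colonies to differ in their true proportions, through biased transmission or survival, which would itself be a departure from the hypothesis. Unequal yields affect how widely a departure can be generalised, but do not create one.

Misclassified diploids are a second concern, since SB/SB males homozygous at every microsatellite would pass as SB haploids. With a heterozygosity of roughly 0.7 per marker, fewer than about 1% would escape. Even 1,000 such diploids would add only around eight males, shifting the proportion by less than one percentage point. That is minor unless the markers are unusually uninformative locally.

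The study can proceed as planned. The student should confirm that colonies have multiple queens, collect males regardless of size, record colony, stage and weight, and type them alongside the controls. Any male heterozygous at Gp-9 or a microsatellite is excluded, and the remaining counts go into a two-sided exact binomial test.

With 500 haploids, the standard error is about 2.2 percentage points, so counts outside roughly 228–272 for either variant reject 50:50 at the 5% level. A count within that range is consistent with equality, with a confidence interval of about ±4.4 points. A count outside it indicates a real imbalance among the sampled adults and pupae, and the colony breakdown will show whether it is widespread. It would not by itself distinguish biased segregation from differential survival or removal by workers.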